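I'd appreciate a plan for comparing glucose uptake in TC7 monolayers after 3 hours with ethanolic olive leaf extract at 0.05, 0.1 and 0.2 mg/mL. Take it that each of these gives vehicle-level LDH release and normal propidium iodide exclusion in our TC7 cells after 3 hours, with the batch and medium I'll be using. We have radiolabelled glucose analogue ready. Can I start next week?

Yes, start as planned. Extract doses become questionable when their safety is inferred from a stronger dose, which can look clean while weaker ones cause leakage. All three of yours have passed directly, in the right cells at the right time, and dye exclusion confirms intact membranes independently of LDH.

Treat replicate monolayers with the three doses or matched vehicle for 3 hours. Give a short, timed pulse of labelled analogue in glucose-free buffer, wash with ice-cold buffer, then lyse and count. Normalize the counts to protein and report each dose relative to vehicle.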